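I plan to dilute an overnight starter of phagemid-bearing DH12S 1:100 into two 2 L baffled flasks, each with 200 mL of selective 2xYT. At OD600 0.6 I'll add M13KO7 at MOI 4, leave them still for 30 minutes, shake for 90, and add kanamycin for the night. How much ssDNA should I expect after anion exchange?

A hundredfold expansion makes me ask whether you're depending on the offspring of a few treated cells, which may not keep up production. With DH12S and M13KO7, yield can track the number initially infected, and diluting them can erase it, possibly because secretion fades with division. Labs report mixed results on that.

The loss requires growth from a small infected population, however, and your starter hasn't met the helper. You infect the full volume at the density where yield plateaus. Good flasks can give over 300 µg each, so around 600 µg is a reasonable hope. Run it as planned, with the routine gel of particles from 1 mL to check your own yield before purifying.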